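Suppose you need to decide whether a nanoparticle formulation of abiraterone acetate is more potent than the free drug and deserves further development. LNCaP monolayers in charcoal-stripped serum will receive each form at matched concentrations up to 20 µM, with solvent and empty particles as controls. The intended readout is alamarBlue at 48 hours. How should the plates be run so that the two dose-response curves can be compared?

Build both curves from DNA content. In these cultures, free abiraterone acetate at 10–20 µM raises alamarBlue fluorescence dose-dependently, although DNA and ATP hold level or fall a little. A gap between fluorescence curves could therefore reflect signal per cell, and a formulation that delivered more drug might even look weaker.

1. Seed three matching plates, for DNA, ATP and counts. The DNA and ATP assays both lyse the cells, so each needs its own wells.

2. Include cell-free wells for each formulation, and test a DNA standard with and without particles. These controls look for interference by the materials. They cannot validate alamarBlue, because abiraterone acetate leaves the dye unchanged when cells are absent.

3. At 48 hours, inspect the DNA plate and read alamarBlue. Brighter wells that look no fuller are a warning. Healthy appearance is no reassurance, since LNCaP cells look largely normal at 10 µM, when the signal is already up.

4. Gently remove the medium, lyse those same wells and measure DNA with PicoGreen. Subtract background, then express free drug relative to solvent and loaded particles relative to empty particles. These values are your estimates of relative cell number.

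5. Run CellTiter-Glo on the second plate and count control and top-dose wells on the third. Neither DNA nor ATP shows the false rise with free drug, but how closely they match counts here has yet to be settled.

6. For each formulation, divide relative fluorescence by relative DNA. Values above one show extra signal per unit of DNA. Work them out separately, because the particles may not behave like free drug.

7. Compare the DNA curves across independent experiments. If a curve never falls to half of control, compare matched doses without extrapolating an IC50.

Call the nanoparticles more potent only if they reproducibly lower DNA further than free drug does, with ATP or counts in agreement.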